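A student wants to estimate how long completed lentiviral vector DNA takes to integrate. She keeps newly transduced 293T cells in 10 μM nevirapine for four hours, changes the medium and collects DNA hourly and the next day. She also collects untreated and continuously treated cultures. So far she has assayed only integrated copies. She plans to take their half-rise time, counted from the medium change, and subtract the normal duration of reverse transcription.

**1. What does her subtraction assume?**
It assumes synthesis resumes immediately at normal speed. Limited evidence suggests it can remain suppressed for hours after this treatment.

**2. How would that affect her answer?**
Time spent recovering would be counted as time spent integrating, making integration look too slow.

**3. What should she do first?**
She should assay early and late cDNA in all three series against one untreated reference. Unless pulsed cultures promptly exceed continuous treatment and match the initial untreated slope, she should time integration against measured late cDNA appearance.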